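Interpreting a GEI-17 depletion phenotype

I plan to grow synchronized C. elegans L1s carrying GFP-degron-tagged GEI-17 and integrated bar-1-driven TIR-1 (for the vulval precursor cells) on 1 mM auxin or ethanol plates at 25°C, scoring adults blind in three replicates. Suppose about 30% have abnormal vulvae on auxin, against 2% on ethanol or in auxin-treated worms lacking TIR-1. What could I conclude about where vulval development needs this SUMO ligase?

Auxin reaches the whole worm, so the first question is whether GEI-17 disappears everywhere. Rapid degradation requires TIR-1 in the same cell, and TIR-1 is an intracellular protein that stays where it is made. Systemic auxin therefore does not imply systemic depletion. The 2% control rates also show that the tag, auxin alone and auxin-independent degradation explain very little of the 30%.

Supply and timing look adequate. A roughly 10 ml plate holds 10 μmol of auxin, whereas a thousand worms of a few nanolitres each would contain only nanomoles even if fully equilibrated. Consumption is negligible, and plates kept dark should remain effective for the two to three days needed. Once TIR-1 is present, depletion typically takes roughly one to a few hours, while vulval induction and divisions begin about a day after feeding at 25°C. Depletion should thus precede them, although GEI-17 could recover during morphogenesis if driver expression falls. That would weaken the phenotype without creating a false one.

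The remaining issue is the promoter, since bar-1 is not expressed exclusively in vulval precursors. To overturn the interpretation, depletion in other expressing cells would have to cause nearly all of the 28-point excess while depletion in the cells that build the vulva did almost nothing. That is the less likely explanation. The GFP tag allows a direct check in L3 larvae, where signal should vanish from the precursors and persist in the anchor cell and other neighbours.

The result would support the conclusion that normal vulval development needs GEI-17 in bar-1-expressing cells, most plausibly the vulval precursors or their descendants. It would not exclude an additional role elsewhere or identify the critical stage. Nor would the normal 70% show that GEI-17 is dispensable in those animals, because some protein may remain.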